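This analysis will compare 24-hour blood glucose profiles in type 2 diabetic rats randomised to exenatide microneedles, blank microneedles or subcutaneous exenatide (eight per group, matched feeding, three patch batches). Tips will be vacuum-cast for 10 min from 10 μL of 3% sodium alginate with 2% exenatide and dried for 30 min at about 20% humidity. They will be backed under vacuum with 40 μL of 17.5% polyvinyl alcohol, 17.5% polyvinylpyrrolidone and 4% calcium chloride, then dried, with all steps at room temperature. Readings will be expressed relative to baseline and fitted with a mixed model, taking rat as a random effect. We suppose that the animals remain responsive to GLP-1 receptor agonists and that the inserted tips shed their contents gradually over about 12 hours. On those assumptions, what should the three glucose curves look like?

Let's start with what separates the groups besides release rate. The patch drug has been cast, dried and exposed to calcium, while the injected drug has not, and blank patches cannot correct for lost potency. Could we be delivering damaged peptide? Exenatide has only 39 residues, no disulfides and a helix that can readily re-form. We use no heat or organic solvent, calcium mainly cross-links the alginate, and drying in a polymer matrix restricts aggregation. We also cast a nominal 200 μg per patch, whereas a few micrograms can lower glucose in a rat. Even allowing for incomplete filling and insertion, we would need to inactivate most of the drug to lose the response, which is unlikely under these conditions.

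Next, we should ask whether handling and feeding really cancel. Patch application can transiently raise glucose, but the blank group shares that stress, and any difference from injection should be brief beside a 12-hour release. Exenatide also suppresses appetite, which matched feeding covers provided intake and timing are matched. Dividing by baseline removes neither meal effects nor daily rhythm, so we read each treatment against the concurrent blank curve.

We can therefore draw all three curves from 100%. The blank stays near that level, with some meal-related or fasting drift. Subcutaneous exenatide falls fastest, reaches its lowest point at roughly 1 to 4 hours and, because the peptide clears quickly, returns towards the blank by roughly 6 to 10 hours. The exenatide patch falls more gradually, stays low through about 12 hours and somewhat beyond, and recovers towards the blank by 24 hours. The two active curves should cross, with injection lower early and the patch lower later. Their relative depths depend on the delivered doses, so the firm prediction is longer glucose lowering with the patch, seen as a treatment-by-time interaction.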